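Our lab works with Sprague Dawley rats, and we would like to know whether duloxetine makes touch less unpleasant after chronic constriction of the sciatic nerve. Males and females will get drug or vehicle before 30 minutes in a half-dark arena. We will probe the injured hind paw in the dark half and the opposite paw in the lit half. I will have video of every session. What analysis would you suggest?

Find out whether each sex has a response for duloxetine to reduce. In C57BL/6J mice tested with a 1 g filament 11 days after spared nerve injury, vehicle males increasingly occupy the light, but females can show no detectable increase. That may or may not extend to your rats. If it does, session totals could hide it and pooling could weaken the apparent drug effect.

Score percent time in light in six five-minute blocks. Plot every vehicle rat by sex, look at where each starts, and take its final block minus its first. A sex qualifies when the confidence interval for its mean change is wholly positive. Use a rat pilot to set group sizes, as the mouse response may not transfer.

Also run injured rats of each sex without probing. A climb alone could be habituation, whereas a clearly larger climb with probing supports avoidance. In that case, measure changes against those controls thereafter.

Combine the sexes only if both show avoidance against controls and resemble each other in starting preference, change and drug response. Until then, estimate the duloxetine-minus-vehicle difference in change, with a confidence interval, within each qualifying sex. Display any other sex's data and report its drug effect as inconclusive.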